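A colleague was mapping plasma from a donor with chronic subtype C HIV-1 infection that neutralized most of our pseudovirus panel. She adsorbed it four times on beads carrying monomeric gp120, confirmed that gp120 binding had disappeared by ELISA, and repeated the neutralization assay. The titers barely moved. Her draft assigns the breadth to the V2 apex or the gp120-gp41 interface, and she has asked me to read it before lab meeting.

The draft drops the N332 glycan supersite too early. Familiar N332 monoclonals bind monomers, but as many as half of N332-dependent broad plasmas may deplete poorly. Her ELISA shows only that antibodies binding that gp120 preparation are gone.

She should test single and double supersite glycan knockouts beside their parental pseudoviruses. The doubles matter because these antibodies can use neighboring glycans. For each pair, she should divide parental ID50 by mutant ID50 and look for losses in more than three backgrounds, preferably across subtypes. Consistent losses would outweigh the failed adsorption.

Alongside these, she should test apex positions 160, 166, 169 and 171. Unexplained activity calls for interface mutants and competition with a gp41 membrane-proximal peptide. The final assignment should rest on the median titer loss and the fraction of viruses affected, and it may be mixed or undefined.

Labs differ on how often N332 activity resists depletion, so she should compare adsorption with knockout results for each of our donors. Proving the epitope would require isolating antibodies.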